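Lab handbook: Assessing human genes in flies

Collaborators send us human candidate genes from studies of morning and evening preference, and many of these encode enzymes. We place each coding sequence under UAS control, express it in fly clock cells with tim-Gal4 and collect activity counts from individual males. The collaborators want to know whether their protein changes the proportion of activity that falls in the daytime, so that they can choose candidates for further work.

A candidate must differ from unrelated proteins expressed with the same driver. With tim-Gal4, even β-galactosidase or luciferase can alter the day/night balance while period and rhythm strength stay normal. Driver-only and UAS-only flies make no driven protein, so relying on them favors false hits.

1. Cross tim-Gal4 to the candidate, UAS-lacZ and UAS-luciferase, adding a catalytic mutant for enzymes. This separates the protein's identity from the burden of making it. Match background, copy number and, if possible, vector and insertion site to keep the lines comparable.
2. Outcross the driver and every UAS line to reveal effects of the insertions alone. You now have seven genotypes, or nine with the mutant.
3. Monitor about 32 flies per genotype for five light-dark days and at least four days in constant darkness. Run them together so that conditions are shared.
4. Compute (D − N)/(D + N) per fly, where D and N are mean day and night activity. Treat each lighting condition separately, using subjective day and night in darkness. Examine D and N too, because either can move the index.
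5. Compare each unrelated protein with its parental controls. This gives the artifact's direction and size here, since no universal value is established.
6. Test the candidate directly against the other genotypes by ANOVA with Tukey's test. This step decides the result: accept only consistent differences from both unrelated proteins and its parental controls that differences among UAS-only lines do not explain.
7. Credit catalysis only if wild type also differs from the mutant at comparable protein levels. The mutant cannot replace unrelated proteins, because a shared phenotype might reflect residual activity, binding or expression burden.
8. Report "no evidence of a specific effect" when unrelated proteins reproduce the shift, and "specificity unresolved" when they were omitted, so that nobody assigns a function prematurely.

The evidence covers only males and tim-Gal4. Use step 5 to check females or other drivers.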